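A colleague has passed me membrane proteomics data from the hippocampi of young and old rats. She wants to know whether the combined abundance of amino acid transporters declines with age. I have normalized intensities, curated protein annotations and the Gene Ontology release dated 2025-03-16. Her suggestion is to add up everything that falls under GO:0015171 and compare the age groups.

That sum could mistake receptor loss for transporter loss. This release wrongly nests glutamate-gated ion channels (GO:0004970) under her term, and the hippocampus is rich in them. Their annotations are sound, so stricter evidence filtering won't help.

Before adding intensities, I'll read each descendant term that contributes proteins and ask whether an amino acid actually crosses the membrane. These channels fail, since they pass inorganic ions. I'll exclude their term, any other misplaced terms and all their descendants, then sum only proteins directly annotated to the terms left.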